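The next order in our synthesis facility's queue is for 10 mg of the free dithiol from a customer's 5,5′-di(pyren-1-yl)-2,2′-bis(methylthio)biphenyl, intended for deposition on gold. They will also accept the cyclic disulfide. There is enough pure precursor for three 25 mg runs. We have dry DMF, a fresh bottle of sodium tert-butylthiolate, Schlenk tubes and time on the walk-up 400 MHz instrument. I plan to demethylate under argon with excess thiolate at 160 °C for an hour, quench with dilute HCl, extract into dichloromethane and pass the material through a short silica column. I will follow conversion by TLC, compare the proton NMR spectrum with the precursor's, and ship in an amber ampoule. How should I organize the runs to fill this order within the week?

Each 25 mg run could give about 24 mg, so quantity is manageable if the chemistry works. Air oxidation during workup is tolerable because the customer accepts the cyclic disulfide. Incomplete demethylation should also be easy to catch, since an S-methyl singlet would remain.

My real concern is the intermediate. Removing the first methyl puts a thiolate close to the carbon bearing the other methylthio group. At 160 °C it could displace methanethiolate and close a five-membered ring, giving the dipyrenyl dibenzothiophene. I cannot say whether that will outrun the second demethylation, but it is intramolecular and forms a stable aromatic ring, so the risk is serious. That product would be useless to the customer.

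Comparison with the precursor could make this failure look like success. The methyl signal disappears whether I remove only the methyls or lose a sulfur as well. Both the dibenzothiophene and the disulfide would give a new fluorescent TLC spot and a symmetrical aromatic spectrum with no SH signal, and I have no authentic sample for assigning shifts among the pyrene peaks. Mass separates them clearly, at about 618 for the dithiol, 616 for the disulfide and 584 for the dibenzothiophene.

I will run one portion on day one and hold the other two until I have an APCI or MALDI spectrum of the isolated product, sending it out if necessary. If it shows 618 or 616 with a clean NMR spectrum, I will repeat as needed and ship, allowing that a minor 584 peak may be a fragment. If it shows essentially only 584, I will move the second portion to cold reductive demethylation with sodium in ammonia and THF, accepting some risk of pyrene reduction, and commit the third only once that product passes the same check.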